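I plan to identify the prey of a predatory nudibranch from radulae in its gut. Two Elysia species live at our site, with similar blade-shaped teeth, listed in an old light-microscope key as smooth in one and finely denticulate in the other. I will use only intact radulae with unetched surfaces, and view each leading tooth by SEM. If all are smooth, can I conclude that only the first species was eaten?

Digestion erasing the denticles is the obvious fear, but restricting yourself to intact, unetched material addresses it.

What remains is that you are assigning an identity from one element of a repeated set. That requires the marker to be constant within its owner. If it isn't, individuals that possess it get sorted among those that don't. Here, denticulate prey could be credited to the smooth species, making the predator seem choosier than it is.

You couldn't safely draw that conclusion. For reasons still unknown, one Elysia can have a smooth leading tooth and denticles on an older, descending one. The key's "smooth" is also unconfirmed, since light microscopy can miss fine denticles.

First survey several DNA-identified adults of each species by SEM. Score every visible, fully formed tooth in both limbs by position, tilting before you accept a smooth edge, and then treat the gut radulae likewise. If individuals carry both states, report that, leave the prey as Elysia sp., and seek species names from gut DNA.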